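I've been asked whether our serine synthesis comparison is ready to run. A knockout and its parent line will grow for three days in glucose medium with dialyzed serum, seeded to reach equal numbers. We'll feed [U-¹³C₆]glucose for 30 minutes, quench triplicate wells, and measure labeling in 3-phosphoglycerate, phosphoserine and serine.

Unequal crowding would be the usual objection, but the seeding takes care of that.

I notice that we're labeling whatever the cells already eat. That habit fails when the food reaches the pathway's precursor too slowly to mark it, leaving only faint signals downstream. In galactose cultures, the sugar enters glycolysis sluggishly and glutamine barely labels 3-phosphoglycerate, so I would borrow glucose for a 10–30 minute spike.

Our cells, though, live on glucose. It reaches 3-phosphoglycerate within minutes, and the phenotype we want is the one they have on that very sugar. The familiar nutrient is also the effective tracer. I'll run the plan as written, correct for natural abundance, and compare the M+3 fractions of all three metabolites between the lines.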